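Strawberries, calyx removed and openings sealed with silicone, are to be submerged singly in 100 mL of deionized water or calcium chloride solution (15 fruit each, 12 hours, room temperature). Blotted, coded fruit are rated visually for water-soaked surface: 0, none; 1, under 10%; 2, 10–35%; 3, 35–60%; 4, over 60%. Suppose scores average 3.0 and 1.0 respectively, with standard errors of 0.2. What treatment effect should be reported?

I'll start with what touches the fruit besides calcium. Some silicones release acetic acid as they cure, which could injure the thin skin and mimic water soaking. That injury should stay near the seal, however, and both groups receive it, just as both undergo calyx removal and blotting. It would hardly separate fruit with under 10% damage from fruit with roughly half their surface affected. Neutral-cure silicone avoids the issue.

Then I consider the baths. Calcium chloride supplies calcium that stabilizes walls and membranes, but it also reduces the osmotic pull of water into the fruit. Strawberry juice has an osmotic potential of roughly −1 MPa, against roughly −0.07 MPa for 10 mM calcium chloride, so this would be minor at such concentrations and substantial only towards 100 mM. Deionized water, meanwhile, can leach calcium through microcracks. Both effects bear on why the treatments differ, but the comparison remains valid.

Finally, I notice that the scores represent unequal area bands, so a fall from 3 to 1 cannot be read as a two-thirds reduction in damaged area.

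I would report that calcium chloride, at the concentration used, lowered the mean water-soaking score by 2.0 points relative to deionized water after 12 hours (standard error 0.28, approximate 95% confidence interval 1.4 to 2.6, 15 fruit per group). I would include the counts in each category and note that the means correspond to the 35–60% category in water and the under-10% category in calcium chloride.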